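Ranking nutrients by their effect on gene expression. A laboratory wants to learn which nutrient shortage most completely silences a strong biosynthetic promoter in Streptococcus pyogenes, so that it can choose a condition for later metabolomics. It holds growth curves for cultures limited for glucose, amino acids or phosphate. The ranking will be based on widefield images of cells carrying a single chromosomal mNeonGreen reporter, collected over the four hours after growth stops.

A useful ranking requires a visible starting signal that can fall. Append the species' own ssrA degradation tag, changing its final three residues to LDD. Though commonly regarded as stable, this variant loses roughly half its fluorescence three hours after translation stops. The conventional ASV ending leaves cells almost invisible, so every shortage could appear equally effective. Verify that growing cells clearly exceed a promoterless control. Since decay during starvation is not well established, compare each condition with its own translation-blocked sample. The closer the two decline, the more complete the shutdown.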